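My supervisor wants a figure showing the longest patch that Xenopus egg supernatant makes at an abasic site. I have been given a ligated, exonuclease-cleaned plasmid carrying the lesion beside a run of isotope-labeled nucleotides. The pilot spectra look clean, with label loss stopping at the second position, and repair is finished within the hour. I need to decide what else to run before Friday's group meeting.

The natural move is to run replicates and declare a two-nucleotide limit. But every replicate would use ligated, relaxed DNA, which largely hides longer patches in this extract. Supercoiling can make them the majority.

I will instead treat half the plasmid with gyrase and ATP for about three hours at 37°C, mock-treat half, and repurify both. After confirming supercoiling on a chloroquine gel, I will assay them together. Evidence for the effect is slim, so this pairing is my check. The figure will show each topology separately.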